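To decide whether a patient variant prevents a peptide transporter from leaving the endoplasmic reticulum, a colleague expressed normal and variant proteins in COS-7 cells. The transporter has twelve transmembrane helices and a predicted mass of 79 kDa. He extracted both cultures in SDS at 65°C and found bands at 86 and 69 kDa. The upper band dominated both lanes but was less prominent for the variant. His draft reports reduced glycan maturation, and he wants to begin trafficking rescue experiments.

The trafficking claim depends on 86 kDa being mature monomer, which this blot cannot establish. Direct SDS extraction with heat, even 65°C, can turn most of a multipass protein into a discrete aggregate only about 25% above the monomer. Because hydrophobic helices bind SDS unusually, the glycosylated monomer could be at 69 kDa. I recommend the following for both constructs.

1. Freeze-thaw the cells with protease inhibitors, and collect membranes at 100,000 g for 30 minutes at 4°C.
2. Solubilize overnight at 4°C in buffered saline containing 1% dodecyl maltoside and inhibitors. Repeat the spin and retain the supernatant.
3. Mix with reducing SDS sample buffer and leave overnight at room temperature. Do not heat it.
4. Load this next to heated SDS extracts of the same cultures. This comparison matters most. Bands that build up under harsh treatment while lower ones diminish are probably aggregates. Use these lanes to set this transporter's size cutoff, since the spacing may differ between proteins.
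5. Hold some mild extract at 37°C, sampling from 0 to 2.5 hours. Aggregates should accumulate with time.
6. Only then digest mild extract, denatured at 37°C, with Endo H and PNGase F separately. Include a mock digest, because incubation alone can cause aggregation. Aggregates may also carry glycans, so shifting does not prove a band is monomeric.
7. Verify the candidate full-length band with antibodies to both termini or by mass spectrometry, and compare with endogenous transporter if available. Smaller bands seen mainly from one end may be real cleavage products.

Dependence on handling is indirect evidence and does not reveal a band's composition. If 86 kDa survives gentle preparation unchanged, it may be a true modified form. He should report his extraction conditions and postpone rescue experiments until he has compared Endo H resistance of the verified monomer between constructs.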